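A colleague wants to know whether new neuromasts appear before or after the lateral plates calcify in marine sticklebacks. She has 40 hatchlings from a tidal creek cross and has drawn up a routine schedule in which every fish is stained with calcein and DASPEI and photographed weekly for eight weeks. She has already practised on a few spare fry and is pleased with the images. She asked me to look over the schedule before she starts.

Divide the fish so that none receives DASPEI twice. House eight individually from a week after hatching and follow their plates with weekly calcein alone (0.2%, 10 minutes, two washes), imaging under light anaesthesia. From the other 32, take four fresh fish each week. Give them calcein, then 0.025% DASPEI for 15 minutes one or two days later. Rinse, photograph and retire them.

Calcein can be repeated for about two months, but repeated DASPEI is reported to label neuromasts unreliably. Under her schedule, missed neuromasts could make new ones seem to arrive late. Each plate's original neuromast also normally disappears from view, so failed staining could look like development. Her practice images only show that a first exposure works.

She should order the sampled fish by plate count and tabulate, segment by segment, plate presence against neuromast position. This gives a sequence inferred across fish.

The warning is unquantified, and laboratories' results are mixed. To check it locally, she can restain spare fish for all eight weeks and compare them at each session with stage-matched siblings stained for the first time.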